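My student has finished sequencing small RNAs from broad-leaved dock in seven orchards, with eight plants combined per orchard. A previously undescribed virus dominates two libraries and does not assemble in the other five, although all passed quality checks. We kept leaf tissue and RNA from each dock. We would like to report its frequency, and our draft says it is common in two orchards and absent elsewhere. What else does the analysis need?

Both "common" and "absent" need direct testing. One dock could supply all the reads in a rich library, while eight infected docks could supply too few to assemble. Plants differ in virus load and in how vigorously they process viral RNA, so success in two orchards establishes no detection threshold for the rest.

1. Design RT-PCR primers from your assembly, checking them against both orchards' sequences.
2. Test all seven pools, particularly the five without contigs, alongside positive and negative controls.
3. Sequence the bands to rule out dock sequences, and repeat unexpected positives from stored tissue.
4. Test the eight individual RNAs from every pool that amplifies.
5. Give each orchard's frequency as positive docks over docks tested, with a binomial interval.

Nobody knows how reliably sequencing finds this virus, so report how often your two assays agree. Bear in mind that RT-PCR demonstrates viral RNA without proving replication, which matters especially if its relatives infect insects. Pending these tests, replace "absent" with "not detected by small RNA sequencing; number infected undetermined."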